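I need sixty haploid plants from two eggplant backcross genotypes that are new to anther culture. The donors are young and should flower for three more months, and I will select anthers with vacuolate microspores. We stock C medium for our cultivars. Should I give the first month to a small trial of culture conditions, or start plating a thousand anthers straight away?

Run the trial. You would otherwise be committing unfamiliar material to a recipe kept for something else, and a recipe can be far from what a newcomer needs even when it works reliably for its usual subjects. People making dopamine neurons meet this when they give glial progenitors the medium used for fibroblasts. They get few of the desired cells, although a different, simpler medium gives many more.

Your backcrosses are the newcomers. If C medium is wrong for them, you could spend the flowering period filling dishes with callus and then blame the plants.

In eggplant, induction medium can decide between callus and embryos even in perfectly staged anthers. Some genotypes that only callus on 2,4-D and kinetin give direct embryos within a month on 2.2 g/L MS with vitamins, 15 g/L sucrose, 2 mg/L zeatin riboside and 7 g/L Gelrite. This is unexplained and rests on one family, so set it against C medium using three replicates of 15 anthers per genotype on each. Induce for eight days at 35 °C in darkness, then subculture on R regeneration medium at 25 °C. Count embryos separately from callus, and commit the big batch accordingly.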